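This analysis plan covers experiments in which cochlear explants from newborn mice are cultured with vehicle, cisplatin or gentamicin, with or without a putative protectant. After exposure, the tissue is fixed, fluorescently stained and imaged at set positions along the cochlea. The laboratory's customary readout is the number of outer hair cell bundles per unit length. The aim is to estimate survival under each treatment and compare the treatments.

In any comparison involving cisplatin, require a cell body beneath every bundle counted as a survivor. The drug can decapitate hair cells, and the leftover bundles make it appear less toxic. A cuticular plate is no guarantee of a body.

Label with phalloidin and anti-myosin VIIa, acquire stacks through the full depth of the cells, and examine single optical sections. Record complete cells, bundles alone and bodies alone. Intact survival is the mean number of complete cells in a treatment divided by the corresponding control mean, times 100. Apply this definition to every arm of the comparison, keep cochlear regions separate, and report bodies alone as possibly living cells.

Experiments confined to gentamicin at about 5 μM for 48 hours can rely on bundles, because only around one cell in fifty is decapitated, against perhaps one in fifteen with cisplatin. These proportions rest on little evidence and must not serve as correction factors. Whenever the drug, dose or duration changes, run a double-labeled pilot and determine what share of bundles have no body.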